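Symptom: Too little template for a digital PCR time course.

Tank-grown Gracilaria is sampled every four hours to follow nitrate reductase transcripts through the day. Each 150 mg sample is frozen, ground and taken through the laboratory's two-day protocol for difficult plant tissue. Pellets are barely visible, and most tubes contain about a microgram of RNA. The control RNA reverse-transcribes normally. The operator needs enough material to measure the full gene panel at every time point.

Likely cause: If the protocol uses CTAB and lithium chloride, long handling and precipitation are probably losing the RNA. That chemistry suits brown seaweeds, with their phenolics and alginate. Gracilaria is an agar-producing red and benefits more from immediate RNase inactivation.

Remedy: Change to a guanidine and silica preparation, which should raise recovery about fourfold or more and usually improves integrity. Heating the CTAB or buying a polysaccharide kit is unlikely to close the gap.

1. Add 0.5 mL of buffer (8 M guanidine hydrochloride, 20 mM MES, 20 mM EDTA) to frozen powder and vortex for one minute.
2. Clear at room temperature (15,000 g, five minutes).
3. Mix the supernatant 1:1 with absolute ethanol and bind to the column (8,000 g, one minute).
4. Using the same spin, wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol.
5. Dry (13,000 g, five minutes), elute with 20 µL of water and treat with DNase.

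Verification: Evidence across species and seasons is limited. Confirm in triplicate that 28S/18S reaches 1.0 before re-extracting the whole series.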